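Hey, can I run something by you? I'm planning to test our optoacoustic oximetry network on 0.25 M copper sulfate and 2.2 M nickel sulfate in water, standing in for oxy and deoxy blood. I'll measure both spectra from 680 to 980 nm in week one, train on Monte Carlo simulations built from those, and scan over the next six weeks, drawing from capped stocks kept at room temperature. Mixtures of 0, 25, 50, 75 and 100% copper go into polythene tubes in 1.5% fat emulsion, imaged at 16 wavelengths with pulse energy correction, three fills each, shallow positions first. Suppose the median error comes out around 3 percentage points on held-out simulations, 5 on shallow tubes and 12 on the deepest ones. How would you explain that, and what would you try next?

Let's start with what changes between shallow and deep tubes. We scan the deep ones later, so ageing stocks could masquerade as a depth effect. But these are simple hydrated metal ions that don't bleach or oxidise in storage, and the caps limit evaporation. Even a 2% relative concentration change would shift a 50:50 mixture by only about half a point, and we need seven.

Now let's follow the light. Water absorbs roughly twenty times more near 975 nm than at 800 nm, and the emulsion's scattering lengthens the paths. Deep tubes therefore see a strongly reshaped spectrum, with the long wavelengths sinking towards noise. Any error in our simulated background optics also grows with depth.

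So we'd read 3 points as the network's baseline, 5 as a modest gap between simulation and experiment, and 12 as most likely spectral colouring plus weaker signal. Next, we'd plot signed error against depth, in the simulations too, and average more frames on a deep tube. If the error shrinks, we retrain with realistic noise and try dropping wavelengths above about 920 nm. If a bias remains, we measure the emulsion's optical properties and retrain with those, the real beam geometry and more deep targets.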